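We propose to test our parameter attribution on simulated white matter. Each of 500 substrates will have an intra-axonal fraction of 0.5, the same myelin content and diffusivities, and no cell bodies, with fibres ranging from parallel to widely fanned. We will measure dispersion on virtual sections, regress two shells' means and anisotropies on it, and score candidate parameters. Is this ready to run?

Review: A lone predictor can take credit for anything that varies with it and affects the outcome. Slow-growing yeast mutants, for example, seem to divide prematurely when judged by volume gained, because gain also depends on growth rate. In real white matter, dispersed regions tend to be myelin-poor, and the resulting spherical mean shift makes dispersion resemble extra-axonal space replacing axons.

For that to happen, density has to vary. These substrates all share one axon fraction and myelin content, leaving no density effect for the slope to inherit. Regression on dispersion alone is the right analysis, and I recommend running it as proposed.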